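Dear student,

Whatever must cross a barrier to be collected may stay behind it.

Some bacteria release peptide into their broth, yet acid extraction and chromatography can miss nearly all of it, probably because it sits inside membrane vesicles. Free peptide added as a control assays perfectly well.

Likewise, lipid that passes between cells in unfiltered medium can fail to pass when a fine-pored insert separates them, possibly because its carriers are too large. In both cases, being in the liquid doesn't guarantee getting through.

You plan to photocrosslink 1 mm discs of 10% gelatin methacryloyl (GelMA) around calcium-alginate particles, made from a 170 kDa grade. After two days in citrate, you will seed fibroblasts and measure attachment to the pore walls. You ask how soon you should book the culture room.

Your schedule assumes that dissolved material escapes its enclosure, though bulky things often cannot. The GelMA is your vesicle or insert, and the alginate is the cargo. Citrate removes calcium, but long chains can remain after two days, probably caught in the network. You could then blame GelMA for poor attachment caused by alginate.

You must keep your barrier, so shrink the cargo. Stir 20 mg/mL alginate at 80 °C for three days to reach about 16 kDa, dialyse at a 3.5 kDa cutoff and freeze-dry. Allow roughly two weeks. Other laboratories report mixed results, so leach fluorescein-labelled pilot discs for 48 hours, and book once their centres have cleared.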